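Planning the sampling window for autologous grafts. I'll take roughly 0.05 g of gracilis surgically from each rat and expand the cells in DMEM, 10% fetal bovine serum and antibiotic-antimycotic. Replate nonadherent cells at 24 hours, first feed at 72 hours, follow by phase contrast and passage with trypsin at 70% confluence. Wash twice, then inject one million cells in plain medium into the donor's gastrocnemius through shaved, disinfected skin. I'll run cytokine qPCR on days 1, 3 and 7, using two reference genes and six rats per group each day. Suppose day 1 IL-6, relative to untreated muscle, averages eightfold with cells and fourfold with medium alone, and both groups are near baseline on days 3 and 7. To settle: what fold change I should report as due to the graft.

The eightfold rise includes the response to the needle and injected fluid as well as to the cells. Medium alone reproduces the first two, and every rat has had a biopsy, so the medium group is the appropriate denominator.

One possible confounder is bacteria or yeast acquired during biopsy or culture, which would accompany only the cells and could induce IL-6. To explain the difference, enough organisms would have to persist through antibiotic-antimycotic treatment, escape repeated phase-contrast inspection and remain after two washes. Resistant organisms usually become obvious within days in serum-rich medium, and the return to baseline by day 3 argues against an established infection. Contamination is therefore an unlikely explanation.

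Residual bovine serum is another candidate. Two washes should dilute free serum roughly a thousandfold or more, leaving mainly a little cell-associated protein. In previously unexposed rats, this is unlikely to rival the day 1 stimulus from a million cells, some of them stressed or dying.

Because both groups are expressed relative to untreated muscle, that baseline cancels, giving 8 divided by 4, or 2. Subtraction gives four baseline units of extra transcript, which is not a fold change.

The figure to report is about twofold higher IL-6 mRNA with the graft than with medium alone on day 1, with a confidence interval calculated from the two groups' ΔCt values. No excess is evident on days 3 or 7. This is the 24-hour effect, and locating the peak would require an earlier sample, at around 6 hours.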